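# Telling moults from carcasses in fossil prawns

In thin-shelled fossil prawns, moults can retain endocuticle lamination, including the fine inner laminae. Reading lamination as evidence of a carcass, a criterion borrowed from lobsters, therefore risks counting moults as deaths.

This rests on limited, qualitative evidence from phosphatised adults of one freshwater species, *Cretapenaeus berberus*. It shouldn't be assumed for marine or heavily calcified forms. These prawns may have resorbed less cuticle before moulting than lobsters did, or partial loss of the innermost laminae may go unnoticed on fracture surfaces. Either way, a feature found in both moults and carcasses cannot identify either by its presence alone.

The following procedure is workable, though its accuracy isn't established.

1. Confirm that muscle is routinely preserved in the same beds. Otherwise, its absence does not indicate moulting.

2. Search each specimen for muscle under visible and 365 nm ultraviolet light. Ultraviolet makes moults easier to see, but both cuticle and muscle glow.

3. To distinguish the tissues, take emission spectra from spots of about 1 mm² under 365 nm light, with a 410 nm long-pass filter in front of the detector. Normalise each to its maximum and compare it with known muscle and cuticle from your deposit. Phosphatised muscle can show an extra broad band at 500–700 nm.

4. Count a missing carapace as support for moulting only when the remaining body is articulated and the setting indicates quiet water and rapid covering. Exposed carcasses can also lose the carapace, and moults can keep it.

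5. Score specimens containing body muscle as carcasses and cuticle-only specimens as probable moults. Missing muscle alone is weaker evidence, because it may have decayed or never mineralised. Leave uncertain specimens unassigned.

For other prawns, default to "indeterminate" when lamination is the only evidence, at the cost of assigning fewer specimens.

If your conclusion depends on lamination, check it first. Select three to five muscle-bearing carcasses and as many clear moults of similar size from the same beds. Image existing breaks at matching body positions by electron microscopy, and score inner lamination blind to group.

Lamination remains useful for recognising cuticle and describing its layers, and a laminated specimen containing its own body muscle is a carcass under either approach. If your check shows that only moults consistently lack inner lamination, keep it as supporting evidence and confirm on more specimens or flat sections. If moults retain it, carcasses also lack it, or the groups cannot be established independently, leave lamination-only specimens unassigned.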